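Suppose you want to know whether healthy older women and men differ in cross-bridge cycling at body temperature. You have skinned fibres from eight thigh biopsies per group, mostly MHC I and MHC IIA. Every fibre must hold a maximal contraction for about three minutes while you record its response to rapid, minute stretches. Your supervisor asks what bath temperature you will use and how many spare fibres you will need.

Fast IIA fibres can survive this recording at 37°C about as well as slow ones. Their fragile reputation tempts you to cool or oversample, yet damage seems to depend on handling. So clip onto glutaraldehyde-fixed ends, activate once at 15°C, warm while relaxed, and oscillate by just 0.05% of length. Expect roughly 5% exclusions. Divide your target by 0.95, and by the scarcer type's share if typing afterwards. The evidence is limited, so check your own losses, rejecting tension drops above 10%, and don't assume this covers slack tests.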